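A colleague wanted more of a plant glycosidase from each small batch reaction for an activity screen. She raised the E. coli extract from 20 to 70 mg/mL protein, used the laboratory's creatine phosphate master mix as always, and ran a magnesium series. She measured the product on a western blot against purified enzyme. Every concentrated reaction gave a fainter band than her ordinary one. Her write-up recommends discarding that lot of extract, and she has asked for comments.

The extract may be perfectly good. Her master mix held the nucleoside triphosphates (NTPs) fixed, although their optimum moves upward as extract is concentrated. That mismatch can cost most of the yield, and at this density a magnesium series will probably not repair it.

Before discarding anything, she should prepare the mix without NTPs and add them separately at three levels. The lowest is 1 mM each of ATP and GTP with 0.67 mM each of CTP and UTP, and the others are double and triple that. All three should be run at 20 and 70 mg/mL, since a dose that inhibits the former can rescue the latter. Double strength with about 14 mM added magnesium is a sensible first guess. She can go toward sixfold if the bands keep strengthening, and then revisit magnesium, which NTPs bind.

Support for this comes from a single reporter and extract preparation method, so she should confirm it with her enzyme on separate days. She should also adjust her goal, because even a rescued batch reaction is unlikely to beat her ordinary one by much.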